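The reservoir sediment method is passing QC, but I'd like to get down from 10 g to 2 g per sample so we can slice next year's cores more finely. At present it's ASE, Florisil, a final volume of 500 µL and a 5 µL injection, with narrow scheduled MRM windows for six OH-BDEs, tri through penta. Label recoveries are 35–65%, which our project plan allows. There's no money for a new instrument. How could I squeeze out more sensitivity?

You need fivefold, and I'd get it by reducing the final volume to 100 µL in tapered inserts. With 2 g, that puts the same sediment equivalent on column as now. Scale the label spike down fivefold and avoid evaporating to dryness.

For extra margin, try these:

- Inject 10 to 15 µL, keeping the solvent as close to starting conditions as solubility allows, and watch peak shape and suppression.
- Compare spikes before and after Florisil. If phenols are being retained, a more polar eluent or smaller bed should help.
- Retune the source and minimize mobile phase acid, which suppresses negative electrospray, then recheck your narrow windows.
- If you measure 6'-OH-BDE 100, widen its window, since ASE promotes conversion to a slightly earlier eluting isomer. If an extracted spike shows both peaks for native and label, sum them in each channel, recalibrate and recheck recovery.

Use smaller ASE cells, and confirm detection limits on 2 g spikes and blanks before coring, since background won't shrink with the sample.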